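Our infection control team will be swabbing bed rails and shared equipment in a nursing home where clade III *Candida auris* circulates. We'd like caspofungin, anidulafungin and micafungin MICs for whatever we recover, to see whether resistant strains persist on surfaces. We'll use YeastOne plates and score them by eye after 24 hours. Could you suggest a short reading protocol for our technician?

Watch for caspofungin rows that are pink throughout. In clade I, roughly one *FKS1* wild type in three looks falsely resistant this way, and real mutants can share the color. Score such rows at the lowest concentration giving about half the drug-free well's growth, noting the off-label endpoint. Always read anidulafungin and micafungin by color too, and flag either above 0.25 mg/L. Whether the problem and these steps carry over to clade III is unsettled, so check against sequenced isolates. Until that check passes, send all-pink isolates for confirmation.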